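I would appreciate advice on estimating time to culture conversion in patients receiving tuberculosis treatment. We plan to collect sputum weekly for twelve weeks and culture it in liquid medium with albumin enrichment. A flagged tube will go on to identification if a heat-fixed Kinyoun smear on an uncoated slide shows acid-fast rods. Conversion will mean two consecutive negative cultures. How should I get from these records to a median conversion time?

Use a survival estimate that allows for conversion between visits, but correct the slide preparation first. Roughly one positive broth in three gives a negative smear when heat is the only fixation. Your rule could then declare conversion weeks early, and curve fitting will not repair that.

Air-dry each smear, heat it at 65°C for 2 hours, and irradiate its uncovered face with UV-C before staining. This sets the medium's albumin into a stain-resistant layer, leaves far more rods to see and makes false negatives rare. Begin with 10 minutes at about 3.5 mW/cm² in a crosslinker, or at least 4 hours beneath a cabinet's germicidal lamp. The slides may still carry live organisms.

Your lamp may need a different time, so before enrolment, make duplicates from positive broth, shade one of each pair with paper, and count 100 fields per slide. If both wash clear, check the dose and albumin, then repeat. If the shaded slides consistently keep plenty of rods, heat will do. If the exposed slides are clearly richer, adopt that exposure for every visit.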